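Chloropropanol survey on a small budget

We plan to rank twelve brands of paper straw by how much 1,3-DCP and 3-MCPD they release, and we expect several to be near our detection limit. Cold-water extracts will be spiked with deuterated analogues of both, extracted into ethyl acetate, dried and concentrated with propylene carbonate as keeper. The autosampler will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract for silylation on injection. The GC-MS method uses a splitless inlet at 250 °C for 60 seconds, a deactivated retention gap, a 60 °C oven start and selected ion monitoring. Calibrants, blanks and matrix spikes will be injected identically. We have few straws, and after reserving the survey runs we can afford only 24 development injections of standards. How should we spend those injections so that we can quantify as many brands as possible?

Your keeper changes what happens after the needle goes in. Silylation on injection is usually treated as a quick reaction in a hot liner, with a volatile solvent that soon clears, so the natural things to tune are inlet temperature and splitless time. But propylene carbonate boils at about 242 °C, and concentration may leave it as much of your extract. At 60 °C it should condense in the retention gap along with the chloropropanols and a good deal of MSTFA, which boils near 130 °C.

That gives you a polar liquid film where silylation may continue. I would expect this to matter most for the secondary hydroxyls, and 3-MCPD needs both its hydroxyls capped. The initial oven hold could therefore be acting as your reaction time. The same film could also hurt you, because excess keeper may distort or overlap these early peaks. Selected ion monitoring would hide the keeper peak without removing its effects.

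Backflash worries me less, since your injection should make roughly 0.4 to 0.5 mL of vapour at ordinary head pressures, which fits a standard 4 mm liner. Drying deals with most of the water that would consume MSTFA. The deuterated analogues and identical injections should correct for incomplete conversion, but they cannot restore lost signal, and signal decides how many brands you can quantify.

Before relying on the retention gap to finish the reaction, though, I should ask why it would be unfinished. Your liner is about 120 degrees above the boiling point of MSTFA, so the reagent may flash off and be swept away before it has done much. A cooler inlet would keep it with the analytes for longer, at the risk of slower reaction and poorer transfer. Laboratories report mixed results with cooling, so you need to check it on your instrument.

I would keep the hold and keeper as planned, since real keeper in the standards will expose any peak distortion. Spend sixteen injections on one low standard, four each at 250, 150, 100 and 70 °C. Choose by absolute area and repeatability for the weaker analyte, because ratios to the deuterated analogues will conceal any gain. At the winning temperature, use six more near the expected quantification limit, and finish with a high standard followed by a blank, since a cool liner may retain residues.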